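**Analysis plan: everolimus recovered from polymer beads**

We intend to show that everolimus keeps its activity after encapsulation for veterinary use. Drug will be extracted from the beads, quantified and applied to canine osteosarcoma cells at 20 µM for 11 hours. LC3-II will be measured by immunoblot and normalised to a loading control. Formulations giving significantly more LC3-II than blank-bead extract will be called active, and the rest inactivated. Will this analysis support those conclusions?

It will not as drafted, because it assumes that active drug must raise LC3-II. Autophagy both forms and destroys this protein, and an active mTOR inhibitor can lower it. That is known for 40 µM temsirolimus in human RCC4 renal carcinoma cells at 9–16 hours. For everolimus in canine cells it is a risk to check, whatever their basal autophagy. The analysis will therefore proceed as follows.

1. **Establish the direction first.** Cells will receive trusted, unencapsulated everolimus or vehicle at 20 µM for 11 hours, each with and without chloroquine. Blank-bead extract will be included in both so that the background matches the test samples. Co-treatment will be kept short and viability watched, since temsirolimus plus chloroquine, at 40 µM each, kills RCC4 cells by 18 hours.

2. **Confirm mTOR inhibition.** We will blot for LC3-II, phospho-S6 and total S6. Phospho-S6 must be lost with total S6 unchanged. Only chloroquine-free lanes will count, because chloroquine can partly restore phosphorylation. If phospho-S6 persists, we will check the drug and dosing before interpreting LC3.

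3. **Fix the limits.** In at least three reference runs without chloroquine, we will divide normalised LC3-II with drug by that with vehicle. These ratios will define the acceptance range before any formulation is scored. A reproducible increase will keep the original requirement for a rise, and a reproducible decrease will replace it.

4. **Assess flux separately, if it is to be reported.** Chloroquine will be added for the final 2 hours only. For drug and for vehicle, we will subtract LC3-II without chloroquine from LC3-II with it. A larger difference with drug supports higher flux. A smaller one suggests reduced formation at that time, without excluding earlier rapid clearance.

5. **Classify the formulations.** Recovered drug will be declared active when, under the same conditions, its LC3-II ratio lies within the reference range and it meets the S6 criterion.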